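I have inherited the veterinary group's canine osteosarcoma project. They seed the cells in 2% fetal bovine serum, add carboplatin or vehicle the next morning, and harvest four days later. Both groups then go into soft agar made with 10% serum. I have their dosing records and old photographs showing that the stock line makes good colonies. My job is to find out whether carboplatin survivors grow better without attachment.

I should grow vehicle and carboplatin cultures in both 2% and 10% serum, holding each level from seeding to harvest. Several days in low serum can leave a competent line almost unable to form colonies, even in agar containing full serum. Those old photographs therefore cannot tell me my baseline. With only the 2% pair, I could mistake a suppressed control for an improved survivor, and with only a 10% control, I could miss a drug effect.

The evidence comes from just one colorectal line, so I will pilot untreated dog cells after both precultures. If they behave alike, the original pair will do.

Otherwise, I will harvest all four arms identically, plate equal viable numbers in triplicate, and score at two weeks. Within each serum level, I will subtract the vehicle's colonies per viable cell from the survivors' value. If survivors beat only the 2% control, carboplatin may just have preserved or restored an existing ability. I will claim a broader gain only if both differences are convincingly positive.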